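Why should equal numbers of the same alga give unequal results? Today's reading says that diatoms receiving DNA from bacteria produce more colonies if their previous growth plates contained a little rich broth. Organic nutrients possibly change their physiology. The general point, I think, is that a procedure inherits whatever its cells became beforehand.

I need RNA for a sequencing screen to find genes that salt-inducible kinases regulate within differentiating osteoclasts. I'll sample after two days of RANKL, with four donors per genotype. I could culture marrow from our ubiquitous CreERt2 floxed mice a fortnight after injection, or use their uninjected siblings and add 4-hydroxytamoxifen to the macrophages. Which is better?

The first option compares cells with separate upbringings, and I can't count on shared medium to undo those. My equivalent of the enriched plate is a whole mutant mouse. If its signals prime precursors, osteoclast transcripts could rise, and I would list them as the kinases' own targets. Unlike agar, that environment can't simply be made to a common recipe, so I must move the deletion.

Marrow deleted in vivo forms more osteoclasts, while deleting these kinases in culture has no detectable effect on differentiation. The difference may be entirely carried over, so such cultures can't support intrinsic regulation. I'll take the siblings, split each preparation between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours before RANKL, and verify loss. Cre-negative cultures treated alike will let me subtract the drug's effect on each transcript.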